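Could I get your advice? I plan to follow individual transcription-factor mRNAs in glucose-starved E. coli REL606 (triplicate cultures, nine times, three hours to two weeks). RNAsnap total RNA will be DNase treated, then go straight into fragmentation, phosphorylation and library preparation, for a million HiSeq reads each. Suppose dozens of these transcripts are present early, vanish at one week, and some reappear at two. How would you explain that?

There's no rRNA depletion here, so roughly 95% or more of your reads will be ribosomal or transfer RNA. That leaves at most about 50,000 mRNA reads across some 4,000 genes, and probably far fewer after prolonged starvation. Transcription-factor messages are generally scarce, so many would start at a handful of reads and fall to around one. At an expected count of one, you get zero about 37% of the time, so even triplicates can all come up empty.

The likeliest explanation is sampling dropout, and you can't infer that these genes switch off and on. Deplete rRNA, sequence deeper, and check key transcripts by RT-qPCR with a spike-in.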